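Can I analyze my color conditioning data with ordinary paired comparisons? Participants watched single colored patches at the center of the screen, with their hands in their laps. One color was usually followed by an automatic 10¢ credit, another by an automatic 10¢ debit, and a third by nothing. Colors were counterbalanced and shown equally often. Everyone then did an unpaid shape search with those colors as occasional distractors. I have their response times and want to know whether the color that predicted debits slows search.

A hasty verdict that your loss color was secretly rewarded would be wrong. That problem arises when people must find a target and missing it costs more than finding it. Expected payoff if correct minus expected payoff if missed is then positive, so attending saves money. Such tasks need the loss moved onto correct responses, with misses scored as zero.

Your participants only watched, and the debits were automatic. Nothing they did could reduce a loss. They also had no responses to withhold and no correct responses to equate, and every color had equal exposure.

So go ahead as planned. Apply your preset exclusions and calculate each person's mean correct response time per distractor condition. Use the color paired with nothing as your baseline, since it is equally familiar. Run paired comparisons of gain with neutral, loss with neutral, and gain with loss, and report confidence intervals. Add a Bayes factor if you want to argue that an effect is absent. Reliable slowing would support capture by a color that predicts small monetary losses.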